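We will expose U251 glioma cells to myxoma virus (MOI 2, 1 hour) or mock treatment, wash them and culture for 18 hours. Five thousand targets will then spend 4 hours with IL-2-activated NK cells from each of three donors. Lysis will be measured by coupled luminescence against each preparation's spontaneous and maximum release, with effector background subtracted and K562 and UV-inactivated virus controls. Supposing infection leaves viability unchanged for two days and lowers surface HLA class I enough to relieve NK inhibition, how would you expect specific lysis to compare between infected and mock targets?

Picture a U251 cell going through this. It meets virus for an hour, is washed, and then has 18 hours to express viral genes and lose surface class I. At MOI 2, roughly 85% of cells should be infected if the titre holds on this line. When the assay ends at about 23 hours, the cell is well within your two-day viability window and is still making viral proteins, so class I is unlikely to rebound during harvesting or coculture.

The infected cell might be more fragile when lifted and replated, leaking enzyme without any NK attack. However, each preparation has its own spontaneous and maximum release, which corrects for baseline leakage and altered enzyme content. Leakage would have to consume much of that range to spoil the comparison, which is unlikely in cells of unchanged viability.

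The cell also makes myxoma's anti-apoptotic proteins, so it might survive an encounter that would otherwise kill it. To cancel the benefit of losing class I, that protection would have to block much of the granule attack. IL-2-activated NK cells deliver abundant perforin and granzymes that kill by several routes, so partial blunting is more plausible than reversal. The NK cells themselves could pick up virus, but washed targets and only four hours of contact leave little opportunity to disable them.

I would expect higher specific lysis of infected targets than of mock targets. The gain will vary among donors with their inhibitory receptors and how well those match U251's HLA, and it should be clearest at effector ratios where mock lysis is well below the plateau. UV-inactivated virus should give results near mock if class I loss requires viral gene expression, while K562 will confirm that each donor's cells can kill.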